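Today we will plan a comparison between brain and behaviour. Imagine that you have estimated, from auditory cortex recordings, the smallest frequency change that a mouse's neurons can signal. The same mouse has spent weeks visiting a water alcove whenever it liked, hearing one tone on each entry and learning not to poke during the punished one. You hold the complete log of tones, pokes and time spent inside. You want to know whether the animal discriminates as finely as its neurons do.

Notice that simply walking in starts the tone. The mouse never has to ask for a trial, so your log probably includes plenty of moments when it was only exploring. Call those withheld responses, and each one with a safe tone becomes a false alarm. Sensitivity drops, the behavioural threshold climbs, and you conclude that the cortex holds information the animal cannot use. Your scoring may have created part of that gap.

So begin by graphing how long safe visits last, preferably before conditioning, with poked and unpoked visits in different colours. Do you see a tight pile of very short visits, almost none with pokes? If so, draw a line just past it, before you calculate anything else. Set aside everything below that line, for either tone and either response. Long visits without pokes stay in.

Now convert the two withholding rates to normal quantiles and subtract safe from punished. That is d′, and your threshold is where it passes 1.

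Could a mouse hear the punished tone and leave instantly? Certainly, and you have just thrown away that correct answer. Check whether punished visits were removed more often, and plot both behavioural thresholds, trimmed and untrimmed, beside the neural one. If the gap appears with only one of them, your conclusion depends on the scoring, and you must say so.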